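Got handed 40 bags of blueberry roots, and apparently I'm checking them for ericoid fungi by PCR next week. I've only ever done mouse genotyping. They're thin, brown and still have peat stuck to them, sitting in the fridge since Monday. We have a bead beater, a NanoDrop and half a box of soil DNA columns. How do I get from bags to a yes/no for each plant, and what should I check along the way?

Use the soil columns, then PCR with primers for ericoid groups, since general fungal primers will make nearly everything positive.

1. Today, wash off the peat and freeze the finest roots, saving some in 50% ethanol. Order primers and enough columns for 40 plus blanks.
2. Bead-beat 50 mg per plant (2 × 45 seconds) and extract, including blanks.
3. NanoDrop them, but don't reject poor ratios. Root phenolics skew ratios and inflate concentrations without necessarily blocking PCR, so let step 4 decide which extracts are usable.
4. Check amplification with ITS1F/ITS4 (55 °C, 35 cycles, 0.4 µg/µL BSA), neat and 1:10, since peat inhibits PCR.
5. Run published assays for your targets, usually the Hyaloscypha ericae group and Oidiodendron, with positive and water controls. Sequence a few bands to confirm.

Score "not detected" only if ITS worked. These assays miss some ericoid fungi, so stain the saved roots of negatives with trypan blue and look for coils inside cells.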